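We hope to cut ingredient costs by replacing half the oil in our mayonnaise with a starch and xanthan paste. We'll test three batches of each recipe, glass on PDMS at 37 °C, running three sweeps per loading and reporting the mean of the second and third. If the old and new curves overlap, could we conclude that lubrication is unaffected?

Consider first what that curve represents: selected stages of a changing sample, rolled into one. Where only one component distinguishes two things, a score ruled by the others makes them seem alike. Plant breeders can underrate a virus resistance gene this way, when it relieves yellowing but their severity scale is dominated by unchanged leaf curling.

Your later sweeps are liable to be the uninformative symptom. Friction declines as mayonnaise is worked, and can decline more with starch and gum, probably because such emulsions release an oil film only after breaking down. Overlap would therefore show similar lubrication after shearing, while the cheaper recipe could still be distinctly worse at first.

For the broader claim, you need sweep 1, so don't dismiss it as running-in. Give all loadings identical timing, with five minutes of rest before each sweep. Average only like-numbered sweeps across fresh loadings, and compare recipes in three panels against batch scatter, including the low-speed peak around 0.01–0.2 mm/s. If the first panel separates them, report that the substitution changes initial lubrication, even if the other two overlap.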